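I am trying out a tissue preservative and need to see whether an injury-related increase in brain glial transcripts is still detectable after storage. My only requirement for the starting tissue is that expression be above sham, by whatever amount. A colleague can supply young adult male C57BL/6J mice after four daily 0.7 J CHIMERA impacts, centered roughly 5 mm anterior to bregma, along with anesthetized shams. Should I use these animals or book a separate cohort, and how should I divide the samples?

Your colleague's animals will do. The anterior target would be a problem if you needed headache-like behavior. With this regimen, periorbital thresholds at day six fall after bregma impacts but remain near sham after anterior ones, even though the mice are similarly slow to right. For that purpose you would aim at bregma, verify contact and test thresholds. However, you are asking only for elevated glial transcripts, and both locations provide them. The larger response at bregma does not justify extra animals when any increase meets your requirement.

Harvest injured and sham brains at the same interval and divide each along the midline. Randomly assign one half to immediate freezing and the other to the preservative, sampling matching regions. After storage, extract the RNA in balanced batches, check its integrity, and run qPCR with stable reference genes. Calculate injured-versus-sham expression for each storage method, keeping the halves paired by mouse. The frozen halves provide the reference against which to judge the preservative.

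Accept the offered tissue, and leave your colleague's impact position unchanged.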